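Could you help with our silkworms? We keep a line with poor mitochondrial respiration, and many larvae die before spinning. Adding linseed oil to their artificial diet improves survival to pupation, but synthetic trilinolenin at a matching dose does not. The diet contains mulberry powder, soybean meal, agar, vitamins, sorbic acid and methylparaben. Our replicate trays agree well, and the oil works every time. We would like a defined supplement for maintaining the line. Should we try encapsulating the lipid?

Test the diet before paying for encapsulation. Methylparaben, also called nipagin, can harm mitochondria, which are already weak in your line. If the synthetic lipid adds a mild stress of its own, the combined burden could erase its benefit. The oil may escape that problem, so its success does not clear the diet. Replicate trays would simply repeat the same false negative.

1. List the additives in everything the larvae eat or touch, including purchased premixes. Start with methylparaben, and keep sorbic acid constant for now.

2. Make diet with and without methylparaben. Divide each batch into unsupplemented, trilinolenin and linseed oil portions, keeping your present doses and mixing procedure.

3. Feed all six diets to both your affected line and a related healthy line. Even a small loss of healthy larvae on trilinolenin would suggest harm that could offset rescue.

4. Begin with at least five independent trays of 25 hatchlings per line and diet, and add trays if they vary widely. Use fresh food, record microbial growth and count pupae.

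5. Within each base diet, subtract unsupplemented survival from supplemented survival to get the benefit. Then subtract the benefit with methylparaben from the benefit without it. This estimates how much rescue was hidden. Calculate its confidence interval using trays as replicates.

If trilinolenin beats the unsupplemented control when both lack methylparaben, it is sufficient on that diet. Compare it with the oil before calling it a full replacement. If omission lifts every group equally, the preservative is harmful but does not explain your discrepancy. If the lipid still fails, turn to purity, dose, uptake and combinations, where encapsulation may have a place.

The evidence for this masking comes from one fly mutant, and combined mitochondrial stress is an untested explanation. These trays are a cheap way to learn whether masking occurs in silkworms.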